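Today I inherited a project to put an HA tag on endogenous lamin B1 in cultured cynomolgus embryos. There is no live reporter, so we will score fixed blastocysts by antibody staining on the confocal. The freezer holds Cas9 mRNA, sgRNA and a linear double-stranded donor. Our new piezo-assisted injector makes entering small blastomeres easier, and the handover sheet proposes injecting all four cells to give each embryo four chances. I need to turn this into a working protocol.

The four chances come at the price of waiting through two cleavages in a monkey embryo. For n independent cells, the positive fraction is 1 − (1 − p)^n, but the per-cell success rate p can drop enough with stage to outweigh the extra cells. In cynomolgus embryos, I should expect the most knock-ins from zygotes, far fewer at two cells and the fewest at four. Mice benefit from late 2-cell injection, perhaps through a long G2 phase and open chromatin, but approaching monkey genome activation does not seem to recreate that benefit. Neither a gentler needle nor an antibody readout gives me a reason to expect different repair.

My protocol will therefore run as follows.

1. I will start checking about six hours after sperm injection and deliver 1–3 pl into each zygote once two pronuclei are visible.
2. I will confirm that the donor arms are roughly 800 bases long, then mix donor at 100 ng/µl, Cas9 mRNA at 100 ng/µl and sgRNA at 50 ng/µl.
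3. I will add CasRx mRNA at 100 ng/µl and three or four guides against POLQ transcripts at 50 ng/µl each. Briefly lowering POLQ restrains microhomology-mediated end joining, leaving more breaks for homology-directed repair.
4. I will split every collection between POLQ and control guides, and compare within collections across at least three rounds.
5. I will reserve embryos for quantitative RT-PCR to confirm the knockdown.
6. I will divide HA-positive blastocysts by all embryos injected, so that toxicity counts against a treatment, and save material to sequence both junctions.

Support for the stage ranking is thin, its cause is untested, and the best hour within the zygote stage is unknown. If we still want to try blastomeres, they must outperform a concurrent zygote group before we switch. I will also note that the knockdown's genomic safety is barely characterized and that monkey experience ends at cultured embryos.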